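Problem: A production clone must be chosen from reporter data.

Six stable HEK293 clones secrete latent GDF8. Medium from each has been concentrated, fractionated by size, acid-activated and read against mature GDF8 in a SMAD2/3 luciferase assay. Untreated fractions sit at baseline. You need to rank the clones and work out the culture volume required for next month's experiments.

Action: Rank clones by activity that the selective antagonist GASP1 removes. Acid can unmask host activity that titrates normally despite a clean untreated baseline, flattering poor producers. Assay non-saturating dilutions with and without 100 nM GASP1. Interpolate both readings, subtract, multiply by dilution, and normalize total activity to starting medium volume. Residual signal should resemble identically purified, acid-treated empty-vector medium. This background is poorly characterized, so check every clone. Before scaling up, confirm that the winner's unacidified material gives GASP1-sensitive signal on reporters expressing the activating protease TLL2.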